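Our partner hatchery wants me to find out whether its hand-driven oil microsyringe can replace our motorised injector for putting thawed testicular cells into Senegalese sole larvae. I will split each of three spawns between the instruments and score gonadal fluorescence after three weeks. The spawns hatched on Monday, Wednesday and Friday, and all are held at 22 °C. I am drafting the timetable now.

I should inject each spawn as it reaches the beginning of metamorphosis, around its own tenth day and 5.2 mm. That means three sessions, each using both instruments. Taking the fish as young as possible to get ahead of their immunity would probably drop incorporation from about one in four to less than half that, leaving few positives to compare. Going late would do the same.

Daily staging will fix each date. I will keep larvae showing early eye movement, pass over any that have fully settled, and assign them randomly to an instrument.

Both arms get the same PKH26-labelled suspension, a minute of 75 mg/L MS-222 in seawater, and about 13 nL through a ground 40–60 µm needle. Replicate tanks and uninjected siblings stay near 20 °C. For each arm I will calculate gonad-positive larvae over larvae examined, checking autofluorescence against the siblings and listing survival apart.

Day 10 rests on slim evidence, so spare larvae could usefully go into sessions slightly before and after it.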